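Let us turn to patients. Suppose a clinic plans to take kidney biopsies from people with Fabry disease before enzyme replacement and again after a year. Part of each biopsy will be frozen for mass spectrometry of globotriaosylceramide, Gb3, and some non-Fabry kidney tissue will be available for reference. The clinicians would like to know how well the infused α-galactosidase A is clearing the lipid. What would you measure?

I would measure three classes of Gb3, and my reason comes from mice. Give male Fabry mice this enzyme for eight weeks at 0.3 to 1 mg/kg, and the kidney loses non-hydroxylated Gb3 while keeping essentially all the Gb3 with one or two extra hydroxyls. Why is unknown. About half the total is still there, and from that number alone you would never see that one class had responded and two had not.

This is not established for human kidney, for females or for a year of treatment. You have to look in your own biopsies.

So spike in an internal standard, and scan at high resolution in positive mode, from m/z 750 to 1600. Identify the protonated ions to within 2 ppm. The familiar d18:1/16:0 species counts as non-hydroxylated, and every additional hydroxyl puts on 15.9949 daltons. Quantify against your standard, correct for protein, and sum each of the three classes in every biopsy.

In mice, you would express the results as percentages of saline controls. Here your untreated reference is the patient's first biopsy. Calculate that percentage for each class and for the total, and ask what fraction of the leftover lipid each class supplies. Put the non-Fabry tissue next to it, because healthy kidneys have Gb3 too. Finally, sort the species again by chain length and double bonds, to check that anything that lingers is tracking hydroxylation.

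Now you can decide. If hydroxylated Gb3 is scarce, or falls with the rest, give the clinicians the total. If much non-hydroxylated Gb3 remains, raise the question of dose and delivery. And if a sizeable hydroxylated pool hasn't budged, show it separately, and first try reading the response from the non-hydroxylated sum, with the total in view.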